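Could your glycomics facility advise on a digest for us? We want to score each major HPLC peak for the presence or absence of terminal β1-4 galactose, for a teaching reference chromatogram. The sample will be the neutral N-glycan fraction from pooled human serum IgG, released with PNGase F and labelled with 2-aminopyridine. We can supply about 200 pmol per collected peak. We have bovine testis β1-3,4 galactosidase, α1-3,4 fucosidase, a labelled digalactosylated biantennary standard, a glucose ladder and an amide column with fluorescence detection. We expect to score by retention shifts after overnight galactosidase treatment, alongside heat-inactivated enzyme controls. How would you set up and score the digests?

Your galactosidase cleaves both β1-3 and β1-4 linkages, so in an unknown sample a shift would show terminal β-galactose without identifying the linkage. Here, though, the source supplies that information. The galactose on human serum IgG N-glycans is overwhelmingly β1-4 linked to GlcNAc, and you are scoring only major peaks for teaching. Buying a linkage-specific enzyme would be very unlikely to change any assignment.

False negatives could arise if the galactose were shielded. Sialic acid caps are excluded by taking the neutral fraction. Fucose on an antenna can obstruct the enzyme, but the fucose on the major IgG glycans is α1-6 linked to the core, where it doesn't interfere, so your α1-3,4 fucosidase can stay in the freezer. Bisecting GlcNAc is also unlikely to prevent an overnight digest from giving a clear shift.

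You have ample material for fluorescence detection. I would dry two aliquots of about 20 pmol from each peak to remove the HPLC solvent, redissolve them in the supplier's acidic buffer, and incubate overnight at 37 °C, one with active enzyme and one with heat-inactivated enzyme. Treat the digalactosylated standard identically, then stop the reactions, remove the protein and run the pairs on the amide column with your glucose ladder.

Each galactose removed should move a glycan earlier by roughly 0.8 to 1 glucose unit. The standard should lose two, which both demonstrates activity and gives you the step size on your column. Score a peak as positive when it moves by one or two such steps relative to its control, and negative when it stays put while the standard digests fully. If only part of a peak moves under those conditions, describe it as containing galactosylated material, since IgG glycans can coelute.

Go ahead with the reagents and controls you have, and label the positive peaks as bearing terminal β1-4 galactose, with the legend stating that the linkage is assigned from the known structures of human IgG glycans.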